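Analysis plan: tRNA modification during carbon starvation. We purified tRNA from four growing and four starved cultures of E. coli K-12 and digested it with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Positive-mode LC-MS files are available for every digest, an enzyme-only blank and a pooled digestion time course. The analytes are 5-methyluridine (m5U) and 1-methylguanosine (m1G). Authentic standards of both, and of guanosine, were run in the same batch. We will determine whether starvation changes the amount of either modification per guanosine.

The choice of calibration depends on whether each analyte is released as its free nucleoside. With these enzymes, mnm5s2U and its seleno and geranyl relatives can emerge partly as a resistant dinucleotide and partly as an unidentified product about 154 Da heavier than the nucleoside. Measuring only the free form then undercounts them. Our analytes, however, are m5U and m1G. The evidence for the heavier product is limited, but it was not seen outside that small family of wobble uridines. We will therefore use ordinary calibration.

1. We will extract the protonated ions at m/z 259.092 for m5U, 298.115 for m1G and 284.099 for guanosine.

2. We will confirm each peak against the retention time and base fragment of its standard, taking care to distinguish methylated isomers. The enzyme-only blank will reveal any background.

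3. We will fit peak area against concentration for each standard series and check that the samples fall within the linear range. Digests will be diluted and reinjected if guanosine exceeds that range.

4. As a routine check on digestion, we will confirm that all three signals have reached a plateau by the incubation time used for the samples.

5. We will calculate each concentration as (peak area − intercept) / slope and multiply it by any dilution factor.

6. For each culture, we will divide the m5U and m1G concentrations by the guanosine concentration, which corrects for differences in RNA input.

7. We will compare the log-transformed ratios between conditions using Welch's t-test, with cultures as the replicates and a Holm adjustment for the two analytes.

The report will give the individual ratios and the fold changes with 95% confidence intervals. The calibrated free nucleosides will serve as the measure of each modification, and no additional ions or correction factors are needed.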